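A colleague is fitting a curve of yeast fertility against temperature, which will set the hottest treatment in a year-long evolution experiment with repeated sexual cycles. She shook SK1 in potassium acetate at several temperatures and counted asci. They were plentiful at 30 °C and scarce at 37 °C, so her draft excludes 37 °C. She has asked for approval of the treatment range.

Hold off on approval, because her ceiling applies only to liquid culture. On solid medium, most SK1 cells can sporulate at 37 °C. She should rebuild the curve by spreading YPD-grown cells, resuspended in water, on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Every temperature needs three independent cultures and ten days of incubation. The hottest treatment should then be chosen by the yield of four-spored asci. Evidence across strains is sparse, so she should run flasks alongside to confirm the difference in her own stock.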